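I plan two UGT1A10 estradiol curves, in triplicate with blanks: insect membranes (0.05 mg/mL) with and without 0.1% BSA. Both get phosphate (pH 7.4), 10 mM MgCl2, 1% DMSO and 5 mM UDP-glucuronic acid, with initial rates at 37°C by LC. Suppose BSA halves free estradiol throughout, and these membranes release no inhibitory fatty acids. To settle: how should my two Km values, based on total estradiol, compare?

An estradiol molecule entering the BSA-containing mixture meets roughly 15 µM albumin. It binds and leaves within seconds or less, so bound and free pools remain equilibrated over an incubation lasting minutes. While free, it can enter the membrane and reach UGT1A10. Under the stated assumption, the enzyme therefore experiences half as much estradiol at every nominal concentration. Albumin can also lower Km by removing inhibitory fatty acids, but there are none to remove here.

The enzyme also meets DMSO from the moment of mixing until the reaction stops, which could inhibit it or loosen estradiol's hold on albumin. At 1%, any inhibition is likely to be modest and shared by both curves. Changing their ratio would require a substantially different solvent effect with BSA present, yet 15 µM albumin cannot appreciably deplete roughly 140 mM DMSO. Any effect on albumin binding is already included in the stipulated halving.

Some estradiol will also linger in membrane lipid or on the tube wall, which could raise both apparent Km values above the true unbound value. The membrane load is low at 0.05 mg/mL, however, and a proportional loss cancels from the ratio as long as BSA halves the free concentration. Because initial rates are measured, the enzyme still sees essentially its starting estradiol and ample UDP-glucuronic acid when the reaction ends.

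The Km based on total estradiol should be about twice as high with 0.1% BSA as without it, because twice as much must be added to reach the same half-saturating free concentration. Vmax should be unchanged, provided the concentration range extends far enough to define both plateaus. Replotted against free estradiol, the curves should coincide and give the same Km.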